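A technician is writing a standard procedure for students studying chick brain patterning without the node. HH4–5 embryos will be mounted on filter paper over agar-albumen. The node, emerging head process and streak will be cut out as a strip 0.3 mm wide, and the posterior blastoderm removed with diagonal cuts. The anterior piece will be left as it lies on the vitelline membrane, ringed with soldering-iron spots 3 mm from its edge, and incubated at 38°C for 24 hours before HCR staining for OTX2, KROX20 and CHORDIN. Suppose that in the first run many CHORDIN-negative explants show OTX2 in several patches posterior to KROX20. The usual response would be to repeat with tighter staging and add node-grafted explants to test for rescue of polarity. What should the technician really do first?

Before we call this disturbed polarity, let's ask whether the conditions could have changed cell identity. Mixed staging could alter how much hindbrain forms, but it doesn't readily explain several separate OTX2 patches. Leftover organiser is a poor candidate in CHORDIN-negative explants, although a final stain can't exclude earlier signalling. Heat injury also seems unlikely when the burns are 3 mm away.

That distance matters for another reason. A blastoderm is normally stretched evenly because its outer rim crawls over the vitelline membrane in every direction. Our piece keeps that rim at the front and sides, but has free cut edges behind and a slit where the midline was. The rim can travel 3 mm before meeting a burn, which takes ten hours at a typical 0.3 mm per hour. Meanwhile, nothing holds the cut edges, so they can retract, curl or fuse while the rest is pulled outwards. A correctly patterned neural plate could be bent or split until forebrain lies behind hindbrain on our slide.

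OTX2 also marks anterior endoderm and some non-neural ectoderm, so displaced layers could give the same picture in a flattened image. In either case, posterior in the photograph would no longer mean posterior in the tissue. Tighter staging wouldn't reveal that, and a node graft could appear to rescue polarity simply by supplying an axis that changes how the piece deforms.

So we should first establish where the patches came from. We'll take optical sections through the explants already stained, tracing each patch's layer and continuity, then film a few new ones with dye marks on the anterior and posterior neural plate before staining them. If the patches carry anterior marks, we fix the mounting, and if posterior neural tissue has switched on OTX2, grafts become worthwhile. Distortion is only an inference, but I'm confident we should test it before writing a polarity defect into the procedure.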